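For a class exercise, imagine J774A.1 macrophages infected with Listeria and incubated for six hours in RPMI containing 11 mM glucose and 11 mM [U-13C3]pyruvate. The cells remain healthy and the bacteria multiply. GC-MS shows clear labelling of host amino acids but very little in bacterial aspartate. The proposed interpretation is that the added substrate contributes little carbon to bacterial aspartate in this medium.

**How do such labelling patterns arise?**

A tracer enters the macrophage, and its carbon reaches protein through host or bacterial metabolism. Weak bacterial labelling can therefore reflect either little use or failed delivery. With glycerol as the tracer, just 2.5 mM glucose can leave both fractions blank, which is why glycerol labelling calls for about six glucose-free hours.

**Must glucose be removed in this case?**

No, it can stay. The tracer is pyruvate, which labels these host cells well alongside equimolar glucose. The labelled host amino acids confirm that it entered. Removing glucose would stress the macrophages and alter the condition being studied.

**How should the analysis proceed?**

Correct each fraction for natural abundance as usual. Multiply each isotopologue's fractional abundance by its number of labelled carbons, sum the products, divide by the total carbon number and multiply by 100. If this percentage excess is consistently low in bacterial aspartate, which Listeria makes itself, accept the interpretation. It applies to the supplied pyruvate and says nothing about unlabelled pyruvate made inside the cells.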